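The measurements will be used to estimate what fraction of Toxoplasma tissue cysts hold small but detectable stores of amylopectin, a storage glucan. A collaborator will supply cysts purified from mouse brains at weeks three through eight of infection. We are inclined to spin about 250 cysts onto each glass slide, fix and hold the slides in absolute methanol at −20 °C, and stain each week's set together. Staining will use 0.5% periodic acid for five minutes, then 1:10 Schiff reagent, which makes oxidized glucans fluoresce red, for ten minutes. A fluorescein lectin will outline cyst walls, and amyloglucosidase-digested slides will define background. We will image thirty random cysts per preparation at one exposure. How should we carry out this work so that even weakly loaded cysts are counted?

A weakly loaded cyst can only be counted if its few granules are still there when the Schiff reagent arrives. Amylopectin is essentially insoluble in absolute methanol, so cold storage should not simply dissolve it. However, methanol extracts membrane lipids and precipitates proteins without crosslinking them. The slides then pass through aqueous acid, stain and washes, where small granules and loosely packed glucan could escape from the opened cells. A rich cyst would stay bright after a modest loss, while a poor one could fall to background, lowering exactly the fraction we want.

The amyloglucosidase slides would not reveal this, because glucan lost in handling and glucan removed by digestion look identical. They do deal with a different worry, which is that periodic acid also oxidizes sugars on wall glycoproteins. That signal should survive digestion and so count as background, and the lectin outline lets us measure inside the wall.

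Dilute Schiff reagent and a single exposure seem less troubling. Fluorescence needs little dye, and heavy staining can quench it. Provided the exposure resolves background, saturating a few rich cysts will not move them into the weak class. Sampling thirty cysts gives a 95% margin of up to about eighteen percentage points per preparation, which limits weekly comparisons but does not selectively miss faint cysts when we choose them by their walls.

Fixation is therefore the risk to act on. We cannot be sure how much methanol would cost us, but the loss is plausible and would be irreversible. We should fix in fresh 4% paraformaldehyde, which crosslinks protein around the granules, and stain after a short, constant interval. Before committing the series, we should split one preparation between that treatment and the intended methanol storage, each with its own digested controls, since aldehyde fixation can raise Schiff background. If methanol preserves the dim end of the distribution equally well, we can keep its convenience, and otherwise we use paraformaldehyde throughout.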